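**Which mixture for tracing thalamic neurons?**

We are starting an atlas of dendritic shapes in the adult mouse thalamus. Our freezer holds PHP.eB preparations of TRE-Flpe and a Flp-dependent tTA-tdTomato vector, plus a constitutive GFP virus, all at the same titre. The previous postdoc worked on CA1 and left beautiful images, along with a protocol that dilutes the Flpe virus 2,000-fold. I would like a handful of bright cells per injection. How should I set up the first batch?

The usual move is to copy that dilution, but it could leave well-infected tissue dark. A cell lights up only after leaky Flpe recombines the tTA amplifier and starts positive feedback. Copy number, promoter activity and leakiness all vary between cell types. CA1 suits driver:amplifier ratios of 1:10,000–1:1,000, cortex about 1:300, and Purkinje cells, on limited evidence, about 1:30.

Treat thalamus as untested and span a wide range, including driver-rich mixtures. Combine 3 µl of amplifier, 1 µl of twofold-diluted GFP virus and 1 µl of Flpe driver, either neat or diluted 10-, 100- or 1,000-fold. Your equal titres make these 1:3, 1:30, 1:300 and 1:3,000. Never thin the labelling by diluting the finished mixture, since activation drops nonlinearly with genomes per cell.

Inject about 250 nl, with replicates, and count red cells among green target neurons three weeks later. Strong green with little red calls for more driver, while weak green suggests poor delivery or tropism. Choose the ratio giving separable arbors just off the injection centre. If none labels your cells, consider another serotype.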